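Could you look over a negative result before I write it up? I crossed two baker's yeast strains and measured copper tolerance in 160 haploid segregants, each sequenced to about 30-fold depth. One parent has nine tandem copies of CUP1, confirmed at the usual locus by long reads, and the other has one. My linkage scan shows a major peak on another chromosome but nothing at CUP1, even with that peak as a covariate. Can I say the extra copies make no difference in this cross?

Your genotypes come from SNPs that record which parent supplied each region. An array between those SNPs can shrink or expand without altering them, so a real dosage effect can leave a flat scan. How often this happens is poorly known, but your reads can settle it here.

For every phenotyped segregant, divide mean deduplicated depth over the repeat unit by depth in single-copy flanks, summing across any repeats in the reference. Ideally, use DNA from the assayed culture.

Plot these counts by CUP1 haplotype, and divide the gap between class means by the parental gap of eight to get f. With a linear effect, the scan needs about 1/f² times as many segregants, so halving the gap quadruples the requirement.

Then fit tolerance = a + b × copies + c × genotype + d × copies × genotype, where genotype is the major-peak allele. Report each background's slope and confidence interval, since only one may respond. Repeat among carriers of the amplified parent's haplotype, and confirm in otherwise identical clones, including a single-copy one. Call the copies unimportant only if these tests exclude a meaningful effect.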